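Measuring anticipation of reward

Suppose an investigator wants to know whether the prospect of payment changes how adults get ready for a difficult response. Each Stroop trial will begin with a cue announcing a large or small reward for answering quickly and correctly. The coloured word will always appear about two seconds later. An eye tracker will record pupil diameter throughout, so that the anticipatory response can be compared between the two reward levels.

A quick analysis would wrongly report that reward leaves anticipation unchanged. The customary score, pre-target size relative to a pre-cue baseline, shows no reward effect in this task. Nevertheless, the pupil widens faster around target onset when more can be earned, and that effect is moderate to large.

To measure it, average the target-aligned traces for each participant and reward level. Fit a straight line between −700 and +300 ms and compare the gradients within participants. Cues must be equally bright and target colours balanced, since light responses can otherwise imitate the effect. Then refit with the window ending at onset. If the difference persists, it predates the target and the full window can be retained. If it disappears, confirm that the targets match before interpreting it as preparation.

Size within 50 ms of onset also reveals the effect when referred to the 500 ms before the target. The gradient may therefore owe its sensitivity merely to its later window and nearer reference. For this design, adopt the gradient as the primary outcome.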